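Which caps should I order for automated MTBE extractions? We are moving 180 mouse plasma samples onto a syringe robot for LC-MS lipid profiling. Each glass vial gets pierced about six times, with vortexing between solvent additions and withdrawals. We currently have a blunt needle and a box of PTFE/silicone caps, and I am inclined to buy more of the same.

Order plain PTFE discs with no backing, plus a conical, side-port needle (point style 5), since your blunt one can core them. Six punctures can fracture a laminated septum's PTFE face, letting vortexed MTBE leach the silicone behind it. The resulting polysiloxanes can suppress lipid signals. Expect discs to cut those peaks around a hundredfold or more. They work without resealing if you keep vials near 4°C and process them promptly. Evidence across suppliers is thin, so compare fully pierced and vortexed blanks for peaks 74.019 Da apart.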